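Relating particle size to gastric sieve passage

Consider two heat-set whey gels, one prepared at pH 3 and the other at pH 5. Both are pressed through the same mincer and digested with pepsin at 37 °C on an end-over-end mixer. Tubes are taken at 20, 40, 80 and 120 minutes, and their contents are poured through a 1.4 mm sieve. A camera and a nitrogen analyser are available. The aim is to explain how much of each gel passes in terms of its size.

Photograph the digesta undisturbed, in their own fluid, before doing anything to separate the particles. Minced pH 3 gel is sticky and can form clumps that outlast gentle tumbling, while equally fine pH 5 mince can pass completely. Images of dispersed or undigested mince miss this difference and overpredict passage.

1. Record the fresh mince both undiluted and dispersed as a baseline. Allocate separate imaging and sieving tubes to every time point.
2. Pour each imaging tube gently into a wide dish and photograph it at once. Do not dilute, stain, rinse or brush it. Tilt the dish to identify particles that move together.
3. Treat each clump as one object, with watershed splitting disabled. Calculate d = 2√(area/π) and the share of total area in objects above 1.4 mm.
4. Dilute, disperse and rephotograph the same material. Divide the intact area-weighted median diameter by the dispersed value. A ratio exceeding one by more than replicate scatter suggests clumping. Use a nonsticky gel to gauge accidental overlap.
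5. Sieve the companion tube and photograph the residue before rinsing. Rinse minimally and identically, and test whether extra rinsing raises passage. Residue that disperses into fragments below the aperture indicates clumps.
6. Calculate passage as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen. Weigh aliquots promptly, since evaporation can inflate the result.
7. Measure free amino groups, because a late rise in passage may reflect either clump separation or proteolysis. Record pH throughout, as gels set at higher pH raise the digest pH and suppress pepsin.

Retention depends partly on the digestion method and may largely disappear with a reciprocating probe and gradual acidification. Clumping matters less for crumbly gels, or for elastic fragments already larger than the aperture. The evidence is limited and paired imaging is untested, so pilot it on your own gels.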